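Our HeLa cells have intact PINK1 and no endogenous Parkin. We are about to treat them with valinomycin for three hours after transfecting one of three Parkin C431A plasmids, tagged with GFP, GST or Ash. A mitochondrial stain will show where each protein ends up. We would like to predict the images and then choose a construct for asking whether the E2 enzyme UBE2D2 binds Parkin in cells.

Take a rough model in which mitochondrial signal is proportional to S × f × n. Here S counts phospho-ubiquitin sites, f is the fraction occupied, and n is the number of Parkin molecules brought to each occupied site.

Wild-type Parkin raises S by depositing ubiquitin for PINK1 to phosphorylate. C431A leaves S small, which suggests that all three constructs will remain cytosolic. That reasoning assumes n and f are fixed. For GFP, n is about one. For dimeric GST it can be two, and for oligomeric Ash it can be larger. Multiple contacts may also raise f.

Expect poor recruitment with GFP and visible recruitment with GST or Ash. This explanation is likely rather than proven, and the evidence comes from overexpression in one line. It implies nothing about normal kinetics or mitophagy. Test it as follows.

1. Run wild type and C431A with each tag, since large S hides the tag's effect in wild type. Judge the need for catalysis from the GFP pair.
2. Add A320R to the rescued constructs. It drives f toward zero and should abolish enrichment.
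3. Score over 100 cells per condition in each of three experiments, with vehicle controls. Phos-tag gels can confirm Parkin phosphorylation.

The same logic applies to E2 binding. Brief single contacts give low occupancy, so GFP-UBE2D2 could look diffuse even if it binds. Multivalency on both sides raises occupancy.

4. Coexpress Ash-C431A with UBE2D2 fused to tetrameric Azami-Green. Keep the E2's catalytic cysteine, since loaded ubiquitin stabilizes binding. UBE2D2 has no membrane anchor to remove.
5. Before and after depolarization, calculate each cell's mitochondrial green intensity divided by its total green intensity.
6. Use Azami-Green alone and binding-defective UBE2L3 F63R as negative controls.
7. Because foci show only binding, verify E2 loading and test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions.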